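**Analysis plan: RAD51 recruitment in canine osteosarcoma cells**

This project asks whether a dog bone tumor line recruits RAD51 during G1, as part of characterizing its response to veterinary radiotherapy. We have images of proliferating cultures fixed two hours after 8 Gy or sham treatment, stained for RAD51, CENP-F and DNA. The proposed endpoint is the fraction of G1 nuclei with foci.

**Required comparison.** The existing images cannot separate cells irradiated in G1 from daughters of cells irradiated in G2 or mitosis. A short EdU pulse would label neither. We will therefore repeat both treatments with vehicle or nocodazole, present from one hour before irradiation through fixation.

**Validation.** Titration will begin at 50 ng/mL to identify the lowest concentration giving mitotic accumulation without anaphases or telophases in shams. Irradiated S/G2 nuclei must retain RAD51 foci under the drug.

**Scoring.** Three experiments will each supply about 200 G1 nuclei per arm. CENP-F thresholds will be calibrated against EdU, and borderline, mitotic and 4N cells removed.

**Inference.** We will calculate irradiated minus sham fractions separately for drug and vehicle. Only a response that survives the block will support recruitment in G1. Any portion lost will be reported as probable carry-over through mitosis. RPA staining will check for resected DNA.

**Limits.** Evidence for this carry-over is narrow and indirect, and comes from human fibroblasts. Our comparison must establish whether it matters in canine cells.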